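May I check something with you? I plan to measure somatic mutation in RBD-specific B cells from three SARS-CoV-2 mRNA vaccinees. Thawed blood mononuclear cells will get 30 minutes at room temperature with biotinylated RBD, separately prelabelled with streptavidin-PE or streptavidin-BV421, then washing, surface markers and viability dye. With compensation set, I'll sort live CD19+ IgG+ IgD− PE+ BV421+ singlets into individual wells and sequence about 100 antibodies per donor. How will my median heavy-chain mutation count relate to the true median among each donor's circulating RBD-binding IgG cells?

If I imagine this median coming out wrong despite clean compensation and convincing gates, I first suspect that some double-positive cells never bound RBD. Two colours exclude most cells recognising PE or BV421 alone, and the viability and singlet gates remove much nonspecific staining. Both probes contain streptavidin, however, so cells recognising it would pass unnoticed.

How many would it take? If 10% of the sequences were contaminants, all lying at one extreme, the measured median would move only to about the 44th or 56th percentile of the true distribution. I would roughly expect that to mean one or two mutations. A large error needs contaminants to be both common and very differently mutated. Vaccination generates a substantial RBD-specific IgG memory population, so I think that is unlikely unless a donor responded poorly.

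I also wonder whether staining or amplification selectively loses cells. Weak binders might be less mutated, while heavily mutated genes might mismatch primers. Tetramer avidity captures fairly modest affinities, though, and the moderate mutation loads typical after vaccination should seldom defeat standard primer mixtures. Neither loss looks large enough to move the middle of the distribution much.

I would expect your median to be close to each donor's true median among circulating RBD-binding IgG cells, roughly within a couple of nucleotide mutations with 100 sequences. An RBD-free streptavidin decoy or binding tests on some expressed antibodies would document purity, but the plan should answer your question as it stands.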